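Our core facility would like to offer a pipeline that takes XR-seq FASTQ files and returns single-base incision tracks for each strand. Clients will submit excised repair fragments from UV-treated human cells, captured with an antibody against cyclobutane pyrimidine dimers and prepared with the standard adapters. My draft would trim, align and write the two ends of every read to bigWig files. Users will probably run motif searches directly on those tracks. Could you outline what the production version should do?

Your draft needs one more stage between alignment and the 3′ track. In human libraries of this type, reads of 20–24 nucleotides are followed in the reference by the 3′ adapter's first three bases much too often, reaching roughly twenty times chance. Mispriming during PCR is the likely cause, with real insert bases then removed as if they were adapter. Exporting every end risks giving clients cuts too close to the lesion and a false nuclease motif.

I would build it as follows.

1. Trim and align as planned, and store the 3′ adapter's first three bases as a run parameter.
2. Fetch the three reference bases beyond each alignment's 3′ end. In zero-based, half-open coordinates, take [end, end + 3) for a plus-strand read. For a minus-strand read, take the reverse complement of [start − 3, start). Write unit tests for both cases, because the bases must come from outside the read and from its own strand.
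3. Drop the read whenever that triplet equals the stored one, whatever its length. Make this the default. Mapping quality cannot substitute for it, since shortened reads align well. Neither can a minimum length, since they overlap genuine fragments of about 22–30 nucleotides.
4. Require all three bases to match. Filtering on two costs many more reads and gains little.
5. Generate the 3′ incision tracks from the survivors, and log the fraction removed at each length.
6. Put any background sites you distribute through the same exclusion, because reads that match by chance are removed too.

Tell users in the documentation that the cleanup is substantial but partial. Matches to the adapter's first two bases remain in excess, so they should distrust adapter-like hits in their motif searches. Then release the pipeline with the filter switched on for all of these submissions.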